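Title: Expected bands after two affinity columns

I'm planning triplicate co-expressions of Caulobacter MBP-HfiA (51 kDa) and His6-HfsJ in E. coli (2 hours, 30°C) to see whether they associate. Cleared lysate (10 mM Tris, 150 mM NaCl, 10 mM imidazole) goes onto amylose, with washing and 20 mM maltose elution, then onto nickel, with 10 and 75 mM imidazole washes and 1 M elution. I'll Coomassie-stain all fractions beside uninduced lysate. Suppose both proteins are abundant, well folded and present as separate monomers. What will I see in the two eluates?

Amylose retains MBP, and nickel retains the His6 tag. To come through both columns in sequence, a protein must carry both tags or be bound to a partner that supplies the missing one. As separate monomers, His6-HfsJ leaves in the amylose flow-through and washes, while MBP-HfiA binds, elutes with maltose and then passes through the nickel column.

Could stickiness mimic an association? HfsJ would have to cling to MBP or amylose through washing, which is unlikely for a well-folded monomer in 150 mM NaCl. MBP-HfiA would then also have to stay on nickel through 75 mM imidazole, which strips weak binders. Any carryover should be at most a trace by Coomassie.

The amylose eluate will therefore show a strong 51 kDa MBP-HfiA band, absent from uninduced lysate, with no appreciable HfsJ band. The nickel eluate will be essentially blank in all three replicates. You will find the HfsJ in the amylose flow-through, and the MBP-HfiA in the nickel flow-through and first wash.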